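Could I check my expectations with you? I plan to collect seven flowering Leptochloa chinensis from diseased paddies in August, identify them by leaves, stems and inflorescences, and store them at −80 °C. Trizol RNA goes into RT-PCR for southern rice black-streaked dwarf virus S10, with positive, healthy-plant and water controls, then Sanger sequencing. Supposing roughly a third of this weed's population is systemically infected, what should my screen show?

Let's start with what makes a band: RNA in the extract that our S10 primers can amplify after reverse transcription. A systemically infected plant should supply plenty, and storage at −80 °C followed by Trizol extraction should preserve it.

Could something else give that signal? The related rice black-streaked dwarf virus also infects grasses and might amplify if the primer sites are conserved. However, the two viruses differ at roughly a fifth of their S10 positions, far beyond Sanger error, so sequencing will separate them and expose any stray plant product. If our virus were absent, we would see the positive control amplify, but get no matching sequence from the weeds.

We should also ask whether the RNA comes from the right grass, since a viral sequence cannot identify its host. Confusion would be a real concern with seedlings, but we are collecting flowering plants. The long panicle with many slender branches and tiny, several-flowered spikelets distinguishes Leptochloa chinensis well from rice, barnyard grass and other usual paddy grasses. We would have to misread those features along with the leaves and stems, which is unlikely.

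That leaves the luck of the draw. With a third infected, seven independently chosen plants give us an average of 2.3 positives. The chance of collecting none is two-thirds to the seventh power, or about 6%, so a blank screen is possible but would not rule out this weed as a host.

We should therefore expect about two or three of the seven plants to give the correctly sized band, with sequences matching southern rice black-streaked dwarf virus S10. Anything from one to four positives covers about 90% of outcomes. The positive control should amplify, and the healthy-plant and water controls should stay blank. Your plan should detect natural infection, though seven plants will only loosely indicate its prevalence.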